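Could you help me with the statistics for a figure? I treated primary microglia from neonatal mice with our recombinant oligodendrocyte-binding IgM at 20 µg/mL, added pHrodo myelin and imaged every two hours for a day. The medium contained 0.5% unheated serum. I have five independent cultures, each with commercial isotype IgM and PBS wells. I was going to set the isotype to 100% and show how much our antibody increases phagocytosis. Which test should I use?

A gap between antibody and isotype curves arises when the antibody raises phagocytosis, when the isotype lowers it, or when both happen. Setting the isotype to 100% hides which occurred. Were it to cut uptake by a third, an inactive antibody would plot at 150%.

Make PBS your 100% instead, and proceed as follows.

1. Integrate the background-subtracted curves to get one value per culture for antibody (T), isotype (C) and PBS (V).
2. Compute T/V, C/V and T/C for each culture, and plot all three.
3. Run a one-sample t test against zero on each set of five log ratios, and back-transform the confidence limits.
4. Write "increases phagocytosis" only if the lower limit for T/V exceeds 1. Add "specifically" only if T/C also clears that bar. If T/C succeeds alone, you have not shown stimulation, and C/V tells you whether the isotype created the gap.

Your isotype may prove neutral, as the evidence for suppression is limited to a single laboratory and product. If it differs from PBS, repeat with a second nonbinding IgM.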